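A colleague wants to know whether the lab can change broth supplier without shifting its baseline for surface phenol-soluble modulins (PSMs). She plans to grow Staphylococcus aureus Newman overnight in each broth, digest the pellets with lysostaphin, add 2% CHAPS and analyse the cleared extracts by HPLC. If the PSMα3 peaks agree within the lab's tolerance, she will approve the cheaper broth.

The extraction needs changing before it can support a purchase. For overnight Newman cultures, this digestion recovers less PSMα3 than simply washing the cells, even though more proteins come out. The combined PSMα1 and δ-toxin peak suffers too, so switching to that peak would not help. Her extracts would represent neither total nor surface PSM, and she cannot assume that both broths would lose the same fraction. Matching peaks could therefore conceal a changed baseline.

Binding to cell components is one possible explanation for the shortfall and degradation is another. She can improve recovery without resolving that.

She should harvest 5 ml from each replicate culture at 2,300g for 20 minutes and suspend the undigested cells in 300 µl of the 2% CHAPS she already has, or in 6 M guanidine hydrochloride. After 10 minutes of vortexing and 5 minutes at 20,400g, she can prepare the supernatants for HPLC alongside standards.

I recommend using one wash solvent throughout and approving the new supplier if extractable surface PSMα3 per cell equivalent falls within tolerance.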